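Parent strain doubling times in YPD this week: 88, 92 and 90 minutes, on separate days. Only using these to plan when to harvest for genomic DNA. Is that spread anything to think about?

No, that spread is nothing to think about. A doubling time of 90 minutes, give or take two, is just what you'd expect for healthy budding yeast in YPD at 30 °C, and the differences are within ordinary measurement error.

Plan on 90 minutes. Even over ten doublings, your fastest and slowest values put the harvest only 40 minutes apart, and lag after inoculation will probably matter more than that. Genomic DNA preps are forgiving, so an overnight culture is fine for most purposes. If your protocol calls for log phase cells, check the OD about an hour before you expect them to be ready.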